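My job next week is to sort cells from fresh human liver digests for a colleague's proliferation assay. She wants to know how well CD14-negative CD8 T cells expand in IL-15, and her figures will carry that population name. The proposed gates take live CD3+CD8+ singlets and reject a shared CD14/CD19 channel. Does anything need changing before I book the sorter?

The requested population is CD14-negative by definition, and she will report it that way. I would worry if she wanted total liver CD8 T cells, because some genuine ones carry CD14 and make cytokines strongly, so dumping them skews both numbers and function. Labs differ on how common they are, and for that job I would stain CD14 separately and check our digests.

Here, rejecting them delivers exactly the cells she is asking about. I'll keep the shared channel, apply my normal scatter and singlet gates, and book the sort.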